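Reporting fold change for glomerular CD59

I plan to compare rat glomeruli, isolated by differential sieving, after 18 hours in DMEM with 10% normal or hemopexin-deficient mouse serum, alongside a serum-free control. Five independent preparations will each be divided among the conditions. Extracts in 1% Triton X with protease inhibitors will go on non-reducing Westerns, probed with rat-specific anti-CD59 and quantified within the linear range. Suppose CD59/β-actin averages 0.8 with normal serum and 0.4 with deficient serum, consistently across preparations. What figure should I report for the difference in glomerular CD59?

Report a fold change of 0.5: glomerular CD59, normalised to β-actin, was 50% lower with hemopexin-deficient serum than with normal serum (0.4/0.8).

Because each preparation is divided among the conditions, calculate the deficient-to-normal ratio within each one. Give the geometric mean of those five ratios, which should be close to 0.5, with its 95% confidence interval. A paired t-test on the log-transformed values is suitable, with n = 5, and it helps to plot the individual pairs.

Could sieving have stripped CD59 from the cells and distorted the comparison? Sieving is mechanical, and it does not cleave the covalent link between the protein and its GPI anchor. It can damage some cells, but that happens before the preparation is divided, so both serum groups begin with the same loss. A shared proportional loss cancels in the ratio. To create a twofold difference, the more damaged glomeruli would have to end up in the deficient serum consistently across five preparations, and nothing in your design would cause that.

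The rat-specific antibody means that mouse CD59 from the sera should not contribute, and working within the linear range lets you treat the band ratios quantitatively. Show the serum-free control alongside, since it indicates whether normal serum raises CD59 or deficient serum lowers it relative to medium alone.

You could write: "After 18 hours, CD59/β-actin in glomeruli incubated with hemopexin-deficient serum was half that with normal serum (0.4 versus 0.8; five paired preparations)."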